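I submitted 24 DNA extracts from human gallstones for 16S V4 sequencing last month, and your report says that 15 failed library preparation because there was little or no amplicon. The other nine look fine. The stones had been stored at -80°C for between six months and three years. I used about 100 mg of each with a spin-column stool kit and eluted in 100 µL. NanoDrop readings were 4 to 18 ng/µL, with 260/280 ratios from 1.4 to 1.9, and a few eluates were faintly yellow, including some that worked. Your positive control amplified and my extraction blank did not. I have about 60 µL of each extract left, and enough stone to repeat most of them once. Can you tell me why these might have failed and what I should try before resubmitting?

My best bet is PCR inhibition by bile salts and pigments, which even colourless eluates can carry. Next is too little bacterial DNA, common in cholesterol stones. NanoDrop can't distinguish these, because contaminants inflate its readings.

Run 16S qPCR on the failures and your blank, neat and diluted 1:10, with and without a bacterial DNA spike. If dilution helps or the spike is suppressed, use an inhibitor removal column, or resubmit diluted and request BSA at 0.4 µg/µL.

If the spike amplifies normally but the sample alone resembles the blank, re-extract. Pulverize the stone, bead-beat using a kit such as PowerSoil Pro, and elute in 50 µL, trying a few stones before committing the rest.

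Include blanks for sequencing, and report persistent negatives as below detection, since some stones contain almost no bacteria.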